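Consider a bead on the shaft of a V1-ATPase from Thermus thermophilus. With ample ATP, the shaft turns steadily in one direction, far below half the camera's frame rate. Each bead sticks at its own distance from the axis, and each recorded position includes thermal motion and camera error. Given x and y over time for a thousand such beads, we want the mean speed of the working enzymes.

Write z = x + iy = r·exp(2πiνt) + noise, with radius r and speed ν.

Rings appear only when r well exceeds the noise. Selecting rings therefore selects radius, lowering the mean if wide orbits run slower. At small r, false center crossings make angle tracking lose turns.

Now Fourier transform z. Rotation puts power at ν alone, whereas noise fills positive and negative frequencies equally on average. Forward minus reverse power, F − R, therefore peaks at ν even for blobs.

Hence, select beads whose sum(F − R)/sum(F + R), excluding drift frequencies, exceeds ATP-free values. Fit Gaussians to F − R and average their centers.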